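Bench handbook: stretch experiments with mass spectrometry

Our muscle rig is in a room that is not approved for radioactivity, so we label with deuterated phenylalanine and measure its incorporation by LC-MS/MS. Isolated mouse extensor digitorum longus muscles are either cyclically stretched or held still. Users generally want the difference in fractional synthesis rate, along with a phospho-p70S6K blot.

1. **Fill every chamber with high-glucose DMEM (25 mM), including during labeling.** Krebs-Henseleit buffer can leave synthesis unresponsive to stretch despite added glucose and 1× MEM amino acids. Changing the detector does not change what the muscle makes.
2. **Compare stretched and resting incorporation in a trial run.** The supporting evidence is narrow and based on radiolabeling, so it needs confirming on this instrument.
3. **Approve the setup only when incorporation increases.** Phosphorylation cannot serve as the test, because mTOR also switches on in baths where synthesis stays flat.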